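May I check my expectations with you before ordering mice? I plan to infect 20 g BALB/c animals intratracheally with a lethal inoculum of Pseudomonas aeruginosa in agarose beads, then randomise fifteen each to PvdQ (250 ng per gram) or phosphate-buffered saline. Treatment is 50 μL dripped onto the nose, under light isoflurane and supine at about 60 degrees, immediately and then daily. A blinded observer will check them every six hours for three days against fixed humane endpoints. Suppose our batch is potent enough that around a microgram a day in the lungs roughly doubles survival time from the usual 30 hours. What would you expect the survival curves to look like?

On the face of it, the saline curve should fall steeply around 30 hours and the PvdQ curve around 60, since each mouse gets 5 µg a day and you need only about one.

What could undo that is the enzyme staying in the nose or being swallowed. You would have to lose more than 80% of it, though. That can happen with a few microlitres in an awake mouse, but 50 µL under isoflurane, with the animal tilted head up, is readily aspirated. As a rough estimate, half reaches the lungs, giving 2–3 µg, and even a quarter would be enough. Some uneven dosing will spread the treated times without erasing the shift.

So the straightforward expectation holds. Most controls should reach their endpoints at roughly 24–42 hours, with the treated median near 60 hours or somewhat later, and some treated mice censored at 72. The curves will fall in six-hour steps, and fifteen per group should show that separation clearly on a log-rank test.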